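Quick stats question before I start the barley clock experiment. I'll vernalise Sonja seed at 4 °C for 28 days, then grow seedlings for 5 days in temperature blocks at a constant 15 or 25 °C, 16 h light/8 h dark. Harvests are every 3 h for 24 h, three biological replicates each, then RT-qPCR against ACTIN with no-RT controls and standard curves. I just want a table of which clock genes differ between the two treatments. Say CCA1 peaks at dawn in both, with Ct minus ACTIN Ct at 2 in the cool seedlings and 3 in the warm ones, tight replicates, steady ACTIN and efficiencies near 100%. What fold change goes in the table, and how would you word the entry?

Your Ct reports how much cDNA carries the stretch between your primers, so the question is whether anything other than less CCA1 RNA could cost you one cycle. ACTIN would have to double in the warm seedlings, which its steady Ct argues against, assuming equal RNA input. Clean no-RT controls deal with genomic DNA, and your efficiencies justify treating one cycle as twofold.

One thing I'd consider is timing. If the peaks were equally high but temperature shifted one, sampling could make it look lower. With harvests every 3 h, though, you miss a peak by at most 1.5 h, and CCA1 would have to halve in that time. For a peak several hours wide, I'd roughly expect a loss of a quarter or less. Both groups share the light cycle and peak at dawn, and a meaningful shift would show as one flanking time point rising while the other falls.

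The other is splicing, since temperature can change the processing of clock transcripts. An isoform-specific amplicon could fall while total RNA stayed level, but half of the detected transcript would have to be diverted. That seems unlikely between these moderate temperatures, and primers in a region shared by the isoforms avoid the issue. If there were no difference in abundance, you would then expect the same ΔCt in both groups.

So ΔΔCt is 3 − 2 = 1, and the fold change is 0.5 for 25 °C relative to 15 °C, or a log2 fold change of −1. I'd write: "CCA1 transcript abundance at the dawn peak, normalised to ACTIN, was twofold lower in seedlings grown at 25 °C than at 15 °C (ratio 0.50, n = 3), with the same peak time at 3 h resolution." Add the confidence interval, calculated on the ΔCt values and then converted.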